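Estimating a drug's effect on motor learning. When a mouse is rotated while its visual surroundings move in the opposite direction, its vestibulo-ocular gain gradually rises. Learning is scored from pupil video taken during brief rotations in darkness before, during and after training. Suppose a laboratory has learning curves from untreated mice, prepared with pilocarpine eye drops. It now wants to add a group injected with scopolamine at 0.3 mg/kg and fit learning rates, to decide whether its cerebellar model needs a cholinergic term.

Every point on a learning curve depends on locating the pupil in the dark. Scopolamine threatens that measurement by blocking the muscarinic sphincter receptors on which pilocarpine acts. The pupil stays too large, and the resulting errors can pass into the fitted rate as apparent changes in learning. Carbachol and higher pilocarpine doses offer no way around that receptor.

The dilator must therefore be weakened too. Brimonidine does this by reducing noradrenaline release, and is given as brimonidine 0.2%/timolol 0.5% in addition to pilocarpine. Identical drops are required for all groups and all sessions. The existing curves consequently cannot serve as controls, and a new saline group is needed.

First, establish the regimen in scopolamine-treated mice in darkness. One unvalidated starting schedule is 1–2 μL of brimonidine/timolol at injection, then 1–2 μL of 1–2% pilocarpine five minutes later, with excess fluid removed each time. Wait roughly 15 minutes before the first measurement. Choose the least amount that preserves tracking through the final test, ideally within 90 minutes of injection. This pilot matters because the combination's superiority is known only from practical experience.

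Second, check the drops themselves by testing saline animals with the combination and with pilocarpine only. Follow temperature and alertness, as absorbed brimonidine may sedate and timolol may slow the heart.

Third, train and test both groups at matching times, because repetition alone can lower gain slightly. Note pupil diameter at each test and correct the calibration for it.

Finally, compute gain as eye amplitude over table amplitude and fit its change with training time, allowing each animal its own starting value. Scopolamine can roughly halve the reflex even when tracking is sound, so a low curve does not by itself demonstrate slower learning or justify a new term in the model.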